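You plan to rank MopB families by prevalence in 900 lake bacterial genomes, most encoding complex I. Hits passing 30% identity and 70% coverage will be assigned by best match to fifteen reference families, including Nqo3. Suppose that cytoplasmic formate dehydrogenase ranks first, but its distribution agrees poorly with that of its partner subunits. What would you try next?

Model answer: The ranking rests on similarity across entire proteins, whereas catalysis can hinge on a single position. Losing that residue costs almost nothing in score, so inactive relatives can enter an enzyme's tally.

Here the likely intruder is the complex I subunit Nqo3/NuoG, which has the enzyme's fold and iron-sulfur domains. It would raise the family's rank and appear without formate dehydrogenase partners.

Including Nqo3 references does not keep it out, so the next step is to inspect the metal ligand in all hits, however strong. Translate the full genes with selenocysteine preserved, align them with catalytic and cofactor-less references, and find the ligand column using a solved enzyme structure. Keep cysteine or selenocysteine, reject well-aligned sequences lacking both, and leave doubtful ones unresolved. Adjacent complex I genes would confirm rejected sequences as NuoG. Finally, state the fraction rejected, recount genomes with and without unresolved candidates, and rank the families again.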